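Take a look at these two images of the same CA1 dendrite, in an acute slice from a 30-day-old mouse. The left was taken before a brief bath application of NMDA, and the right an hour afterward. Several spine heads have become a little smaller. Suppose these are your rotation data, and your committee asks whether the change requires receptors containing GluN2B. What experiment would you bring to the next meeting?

The shrinkage you see here needs agonist binding and the cytoplasmic tail of GluN2B, but it does not need ions to cross the channel. That determines your drug. Many of you would pick Ro 25-6981, which turns down current from the amino-terminal domain. You can lose half your synaptic NMDA response that way and keep all your shrinkage, and you would give your committee the wrong answer. Pick conantokin-G, because it competes with agonist at the GluN2B glutamate site.

Soak your slices in 2 µM peptide, or vehicle, for 40 minutes, and keep that treatment going for the whole recording. Choose about 15 spines spread over several dendritic segments. Take a stack every 4 minutes through a 30-minute baseline, give 20 µM NMDA for 3 minutes, and watch for another hour.

Now integrate each spine's fluorescence, subtract background, correct for overall brightness fluctuations, and divide by the baseline mean. That is your relative volume. The effect is small, so throw out experiments whose fitted baseline drifts more than 7%. Compare groups at 50–60 minutes, counting mice as your replicates. Plan on eight or nine per group, adjusted for your pilot variance. You should expect the peptide to prevent roughly three-quarters of the loss.

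What if it doesn't? Check that it is active. Isolate NMDA field potentials with 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin, and look for about two-thirds inhibition. Also try D-APV, which should stop shrinkage, and MK-801, which should not. If MK-801 does stop it, your preparation probably needs current, and allosteric drugs may be useful.

Finally, keep your claim modest. The peptide also inhibits mixed GluN2A/GluN2B receptors, and its selectivity isn't fully mapped, so deleting GluN2B or replacing its tail is stronger evidence. And don't swap imaging for synaptic depression, because inhibiting GluN2A reduces depression while spines still shrink.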